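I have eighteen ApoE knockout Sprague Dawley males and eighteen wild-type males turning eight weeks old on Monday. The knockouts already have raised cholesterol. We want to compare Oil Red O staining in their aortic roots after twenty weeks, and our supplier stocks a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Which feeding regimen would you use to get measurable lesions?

People usually reach for that rich diet to overcome rats' resistance to plaque, but it could cost you every knockout by the second weekend. They can die unexpectedly, seemingly of pulmonary edema, while wild types carry on for months. I would feed chow, which should give mild root lesions by your endpoint. For heavier disease, first test a gentler formula on a few knockouts for a minimum of four weeks, inspecting breathing morning and evening and euthanizing any that struggle. Not every lab sees the same outcome, so establish survival yourself before committing the cohort.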